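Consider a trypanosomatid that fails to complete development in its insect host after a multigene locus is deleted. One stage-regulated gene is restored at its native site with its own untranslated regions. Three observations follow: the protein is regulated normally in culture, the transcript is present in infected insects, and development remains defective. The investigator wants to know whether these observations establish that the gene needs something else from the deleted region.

Rescue requires three things to happen inside the insect. The transcript must be made, it must yield enough protein at the right stage and place, and that protein must work without the rest of the locus. Insufficiency means that the third requirement fails, which can be inferred only when the first two are met.

Detecting RNA establishes the first. It cannot establish the second, because trypanosomatid regulation is largely post-transcriptional. Culture protein cannot establish it either, because regulation may depend on both environment and genomic context. An insufficient protein and an absent protein therefore predict the same three observations. Separating them dictates the design.

1. Protein must be measured where rescue is scored, so use cells from insects. Sugar medium and gut homogenate need not reproduce those conditions.
2. An adequate level must be defined, so infect in parallel with wild type, deletion, single-gene add-back and a rescuing whole-locus add-back, ideally of matched copy number. Preserve gene order and spacing, since a reassembled locus may not rescue.
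3. Arrest can itself prevent expression, so dissect the relevant gut region during normal expression, including a time before the lines diverge if the protein appears that early.
4. Cells are scarce and mixed, so use immunofluorescence. Cultured add-back cells processed identically confirm that staining works, while gut-derived deletion cells define background.
5. Stage proportions distort averages, so classify cells by morphology alone. Compare intensity, location and positive fraction within each stage.

Proper expression without rescue, beside a whole locus that rescues, establishes insufficiency in that background. Absence from a normally expressing stage implicates the construct. Absence when that stage is never reached could be cause or effect. Absent or unmeasured protein thus leaves sufficiency unresolved.

Direct evidence for such expression loss is slight, and its frequency is unknown. These steps test for it in the line at hand.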